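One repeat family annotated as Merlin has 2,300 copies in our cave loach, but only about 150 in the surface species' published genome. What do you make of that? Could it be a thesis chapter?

It could be a real expansion, and a chapter, but I wouldn't trust the fifteenfold difference until both genomes have been measured the same way. There are three things to rule out, in this order:

- The annotations may differ. A library built from your loach will find copies that the published analysis missed, so mask both assemblies with one combined library and identical settings.
- The assemblies may differ. Short-read assemblies collapse or omit young repeats. Map raw reads from each species to the consensus and divide its depth by that of single-copy genes. This is the quickest decisive test, as it bypasses both assemblies and annotations.
- The count may include fragments or mislabelled sequence. Join split hits, compare total base pairs, and curate the consensus, checking for a Merlin transposase, terminal inverted repeats and 8 or 9 bp target site duplications. The name comes from the library, so confirm that the catalytic domain aligns with trusted Merlin transposases. Without that, or shared termini and target site duplications linking it to a verified Merlin, call the superfamily unconfirmed, though the expansion could still be real. Count short nonautonomous derivatives separately, as they could account for most of the expansion.

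If the difference survives, plot the copies' divergence from the consensus and check orthologous sites in the surface genome. A cave-lineage burst should give young copies whose sites are cleanly empty in the surface fish. Old, shared copies would point towards loss or poor detection in the surface species. Run the same comparison for other families to see whether Merlin is exceptional.

A good chapter would then establish when the burst happened relative to the species split, whether intact copies and polymorphic insertions remain, where they landed relative to genes, and whether the family was inherited or horizontally acquired. Linking it to cave life is harder, because one species pair can't separate habitat from chance or small population size. That would need independent cave lineages and an outgroup.

Give the read-depth test and reannotation a week or two before committing. If the gap disappears, you'll still have the matched annotations for a broader comparison of repeats in the two species.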